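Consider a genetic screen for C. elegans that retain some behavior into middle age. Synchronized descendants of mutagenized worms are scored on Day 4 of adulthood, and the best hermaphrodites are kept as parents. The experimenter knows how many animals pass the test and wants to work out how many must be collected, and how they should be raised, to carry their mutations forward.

If N animals are collected, a fraction f breed, and each breeder averages b viable offspring, the expected yield is N × f × b. Obtaining K contributing parents therefore takes about N = K/f animals.

Selfing has used up most sperm by Day 4, so unmated yield is tiny. Young males restore sperm, but the mothers remain old, and f × b stays modest. Early, transient FUdR can increase that product beyond mating alone. Withholding the drug to protect fertility can thus reduce recovery.

The procedure follows. At 23°C, give 25 µM FUdR between 48 and 72 hours after egg preparation, then move the worms to seeded, drug-free plates. Select without azide at 144 hours and add unmutagenized Day 1 males. Since outcrossing masks recessive alleles, repeat the pulse and selection in the F2.

The gain cannot be calculated, because its mechanism is unknown and the evidence sparse. Estimate f and b in wild type under all four combinations of pulse and mating, then choose N. At other temperatures, treat from roughly late L4 to young adult and estimate them afresh.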